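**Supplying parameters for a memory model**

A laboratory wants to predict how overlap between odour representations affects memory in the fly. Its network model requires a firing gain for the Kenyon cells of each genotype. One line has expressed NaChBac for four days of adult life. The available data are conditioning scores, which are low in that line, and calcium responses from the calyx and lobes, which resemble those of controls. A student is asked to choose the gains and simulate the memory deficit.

Calcium signals in axons and dendrites can regain their normal size during days of channel expression even though spiking has nearly stopped. A gain fitted to them could give active cells to a model of an almost silent population, and every prediction about overlap would inherit the error.

Obtain the gain from somatic whole-cell recordings in vivo at the conditioning time point. Use roughly ten cells each from expressing flies and identically induced flies without the channel. Hold near −60 mV and deliver one-second pulses from −40 to +100 pA in 10 pA increments, ensuring that controls fire. Count narrow spikes by inspection, scoring plateaus over 100 ms separately, and fit the model to rate versus current. If firing is reduced, simulate the deficit as a loss of activity.

Where recording is impossible, use unthresholded mean ΔF/F across all somata, including unresponsive ones. This indicates the direction of change, although it supplies no firing rate. Other channels and cell types need their own measurements, since NaChBac excites some neurons.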